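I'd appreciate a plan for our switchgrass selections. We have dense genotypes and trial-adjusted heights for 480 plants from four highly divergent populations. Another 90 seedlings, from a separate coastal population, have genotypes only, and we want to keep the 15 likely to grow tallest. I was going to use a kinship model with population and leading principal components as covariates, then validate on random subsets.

Those customary covariates can spoil the ranking among your coastal seedlings, and random subsets won't reveal it. Population terms usually sacrifice accuracy by discarding informative contrasts, while unshrunk component slopes occasionally extrapolate wildly.

Instead, fit height = intercept + genomic value + error, with marker relationships covering all 570 plants. Keep the 15 seedlings with the highest predicted genomic values.

Experience elsewhere is mixed, so first leave out each measured population and score the prediction-height correlation within it. Restore a covariate only if it helps consistently, watching the worst case particularly.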